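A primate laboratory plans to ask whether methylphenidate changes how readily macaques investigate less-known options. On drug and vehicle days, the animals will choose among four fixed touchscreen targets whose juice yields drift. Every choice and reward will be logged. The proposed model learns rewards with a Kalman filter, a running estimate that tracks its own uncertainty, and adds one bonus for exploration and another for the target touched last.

**1. Why would an estimated drug effect near zero need a second look?**

The proposed repetition bonus remembers only one choice. In healthy humans choosing among four drifting options, it misses longer-range repetition and puts tyrosine's effect on exploration near zero. A fading trace of all choices fits those people clearly better and gives a borderline decrease. That result does not establish what happens with macaques or methylphenidate, but a similar dependence would make the laboratory's answer hinge on its model. Look for movement in either direction.

**2. How should the comparison be built?**

Keep the Kalman estimate μ of each target's yield. Define U as the number of distinct other targets sampled since that target was last touched, from 0 to 3.

Give each target a trace H, starting at zero every session. After each touch, update all four by H ← H + α(chosen − H), where chosen is 1 for the touched target and 0 otherwise.

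Make choice probabilities proportional to exp[β(μ + φU + ρH)]. Here β is consistency, φ is preference for less-known targets and ρ is repetition strength.

Fit once with α = 1, which gives the last-touch bonus, and once with α estimated between 0 and 1, changing nothing else. A hierarchical fit can pool animals and estimate drug shifts in β, φ, ρ and, when free, α.

**3. Which estimate should be reported?**

Compare leave-one-out prediction of held-out data, α and the φ shift. Keep the simpler model if prediction ties and α is near 1 on both drug and vehicle. If the trace wins and the shift holds, use the trace and note the agreement.

If the shift moves, simulate known shifts in φ, ρ and α, singly and combined, and fit both models to those data. Choose the trace estimate if that model separates the shifts and predicts the real choices better. Otherwise, report both and call the effect model-dependent.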